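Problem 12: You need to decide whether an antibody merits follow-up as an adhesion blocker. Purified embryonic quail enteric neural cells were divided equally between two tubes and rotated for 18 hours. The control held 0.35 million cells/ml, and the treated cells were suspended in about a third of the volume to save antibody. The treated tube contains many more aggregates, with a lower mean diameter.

The reduced volume put the treated cells near 1 million per ml. Crowding alone can produce this appearance: size holds fairly steady up to around 0.5 million, then declines, spreading the cells among more aggregates. The comparison therefore cannot establish blocking. Recount after recovery from sorting, and repeat both arms at 0.3 million cells/ml with identical volume, speed, duration and cell fraction. Because the density effect has limited documentation, add an untreated tube at 1 million to check it. Pursue the antibody if its effect persists at matched density.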